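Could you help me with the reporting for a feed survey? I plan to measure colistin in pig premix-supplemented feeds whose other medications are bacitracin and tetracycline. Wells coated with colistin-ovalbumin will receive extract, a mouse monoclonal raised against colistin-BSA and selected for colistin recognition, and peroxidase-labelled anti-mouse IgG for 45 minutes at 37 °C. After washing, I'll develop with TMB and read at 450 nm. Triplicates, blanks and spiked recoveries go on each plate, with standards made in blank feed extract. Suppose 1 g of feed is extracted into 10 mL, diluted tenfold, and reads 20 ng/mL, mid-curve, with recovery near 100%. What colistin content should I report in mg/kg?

My first question is whether the other medications could be read as colistin. Spiked recovery wouldn't settle that, because a cross-reacting drug could add a background while the spike still recovered well.

Tetracycline is a small, fused-ring molecule with no resemblance to colistin, so I can set it aside. Bacitracin deserves more thought because it is also a cyclic peptide. If I assume roughly 50 mg/kg in the feed, complete extraction would give 500 ng/mL in the diluted sample. It would need about 4% cross-reactivity to explain the whole reading, or 0.4% to contribute a tenth. But its ring, sequence and charge are quite different, and it lacks colistin's cluster of diaminobutyric acid residues and fatty acyl tail. I would expect a monoclonal selected for colistin to bind it well below those levels. Polymyxin B would be a credible cross-reactant, but it isn't among these medications.

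I also wonder about feed components suppressing the signal, or colistin being lost during extraction. Here the design answers me: the standards are in blank feed extract, recovery is near 100%, and the reading is mid-curve. I see no reason to apply a correction.

That leaves the arithmetic. The diluted extract contains 20 ng/mL, so the original contains 200 ng/mL. Ten millilitres therefore holds 2,000 ng, which came from 1 g of feed and equals 2 µg/g. I would report 2 mg/kg colistin, stating whether the calibrant is expressed as colistin base or sulfate.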